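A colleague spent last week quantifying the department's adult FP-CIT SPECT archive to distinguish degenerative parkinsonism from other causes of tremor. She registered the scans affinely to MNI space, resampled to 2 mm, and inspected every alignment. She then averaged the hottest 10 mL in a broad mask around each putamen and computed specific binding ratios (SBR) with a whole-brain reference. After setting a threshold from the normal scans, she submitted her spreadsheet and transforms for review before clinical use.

The registrations can stay, but the fixed 10 mL should change. An affine transform multiplies all volumes by its determinant, DET, which is inversely proportional to head volume. Since the striatum grows only as roughly intracranial volume^0.4, its registered volume is proportional to DET^0.6. In a small head, 10 mL takes in only the hot center, and a diseased putamen may clear the threshold. In a large head, it includes cooler tissue. A DET just 0.2 higher can lift a normal SBR by a tenth or more.

She should rerun the analysis as follows.

1. Express each transform A as native millimeters to template millimeters, stripping out voxel-size scaling and inverting it if necessary. Calculate DET = |det(A[:3,:3])|.
2. Verify that DET rises as heads get smaller. Values should center near 1.4 and span about 0.9 to 2.0. A reversed matrix would worsen the bias.
3. Set **N = round(1250 × DET^0.6)** for each side, where 1,250 is 10,000 mm³ divided by the 8 mm³ voxel volume. A DET of 2.0 calls for about 1,900 voxels, and the masks must comfortably exceed her largest N.
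4. Calculate SBR = (mean of the N hottest voxels / reference uptake) − 1, and classify on the lower side.
5. Derive a fresh threshold. Normal SBR will be about 10% lower, so the old one would overcall disease.
6. Regress normal SBR on DET before and after the change. The positive correlation should shrink without disappearing. Check also that normal values cluster more tightly and stand further apart from reduced ones.

Any gain in classification is likely to be modest, with better sensitivity at a slight cost in specificity. Evidence across cameras and reference regions is limited, and the exponent may undercorrect the putamen, so she should complete the last step before the numbers enter reports.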